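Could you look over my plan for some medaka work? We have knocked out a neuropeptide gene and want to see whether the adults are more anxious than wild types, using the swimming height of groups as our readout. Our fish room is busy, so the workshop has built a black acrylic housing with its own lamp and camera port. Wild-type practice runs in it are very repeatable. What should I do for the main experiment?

Record both genotypes outside the housing as well as inside it. In zebrafish, an enclosure can abolish a mutant's strong preference for the bottom, while other mutants rise to the surface only when enclosed. Wild types may barely change, so repeatable practice runs cannot tell you what the housing hides.

For the outside sessions, put the same clear tank, filled to the same depth, uncovered on a central table with a wide view of the room. Match brightness as closely as you can. Give groups of ten five minutes to settle, film them side-on for ten minutes, and counterbalance the order of settings.

Calculate each group's average occupancy of the upper, middle and lower thirds. Using groups as replicates, estimate the knockout-minus-control difference in each setting and test whether those differences differ. A negative requires intervals that exclude a meaningful effect in both.

This advice rests on one zebrafish gene family and may not carry over to medaka. Comparing depth in covered and exposed home tanks is a cheap first check.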